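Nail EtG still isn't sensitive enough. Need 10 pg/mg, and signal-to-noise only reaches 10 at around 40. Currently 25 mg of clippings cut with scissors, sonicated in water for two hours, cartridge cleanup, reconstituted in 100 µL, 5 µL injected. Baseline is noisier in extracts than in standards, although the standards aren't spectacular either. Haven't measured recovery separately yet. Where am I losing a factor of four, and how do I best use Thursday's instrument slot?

My best bet is that you're injecting too little, with matrix suppression and background adding to the problem. At 10 pg/mg, you have at most 2.5 ng/mL, or 12.5 pg on column. Reconstituting in 50 µL and injecting 10 µL gives four times the load, though matrix rises too.

Before Thursday, prepare duplicate blank nail extracts unspiked, spiked before extraction, and spiked afterward at 40 pg/mg, plus matching neat standards. Then work in this order:

1. Tune the negative-mode source at your LC flow, using 221/75 and 221/85. If a neat 2.5 ng/mL standard remains marginal, clean the source and try less acid or post-column acetonitrile.
2. Compare peak areas. Pre-spike over post-spike gives recovery, and post-spike over neat gives the matrix effect.
3. If suppression dominates, increase retention on a polar-compatible C18, then try graphitized carbon cleanup. If recovery is below about 70%, analyze saved load, wash and second-elution fractions to see which step needs changing.
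4. Inject 5, 10 and 20 µL of a 10 pg/mg extract reconstituted in 50 µL of starting mobile phase. Keep the volume with the best signal-to-noise and acceptable peak shape.

Spikes won't reveal EtG trapped in keratin, so also compare a positive specimen cut and ball-milled, or soaked overnight if you have no mill. If you're still short after improving cleanup, use 50 mg of nail.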